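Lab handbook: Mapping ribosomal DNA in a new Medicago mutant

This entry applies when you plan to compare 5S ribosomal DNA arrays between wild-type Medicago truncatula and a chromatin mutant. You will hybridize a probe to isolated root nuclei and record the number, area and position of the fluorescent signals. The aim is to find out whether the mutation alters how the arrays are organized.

1. Include the mutant when choosing fixation. In Marchantia lacking NMCP, routine formaldehyde masks a male sex chromosome repeat that wild type displays normally, and 0.1% makes it visible again. That is known for one repeat in one mutant, so check whether it applies here.
2. Halve a single root harvest from each genotype. Before isolating nuclei, fix one half routinely and the other in 0.1% formaldehyde (125 µL of 16% stock, brought to 20 mL). Equal times and temperatures leave concentration as the only variable.
3. Hybridize and image all four samples together, adding a no-probe slide to distinguish diffuse signal from background.
4. Inspect DAPI outlines and the wild-type pattern to catch gross damage. Record signal extent and the proportion of intact nuclei labelled.
5. Follow up a mutant that is blank in both treatments with chromosome spreads and a wild-type control. Signal there establishes presence, but not interphase position.
6. Stay with routine fixation when both genotypes label well and 0.1% offers nothing further. When 0.1% exposes additional signal and nuclei remain whole, switch both genotypes to it.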